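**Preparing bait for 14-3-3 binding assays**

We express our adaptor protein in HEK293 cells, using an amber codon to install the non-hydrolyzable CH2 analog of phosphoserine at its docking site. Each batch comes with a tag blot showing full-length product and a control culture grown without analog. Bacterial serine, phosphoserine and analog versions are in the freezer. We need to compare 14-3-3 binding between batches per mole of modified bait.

1. Measure each batch's modified fraction before normalizing. Full-length bait can also contain serine or glutamine.
2. Load batches, controls and all three standards on an 8% Phos-tag gel, starting with 25 mA for 100–120 minutes. **Stop while serine and phosphoserine still co-migrate.** The analog can run far above both, although its higher second pKa suggests a smaller shift. Running until those two separate can diffuse its band, undercounting modified bait and inflating binding per mole.
3. Adopt the shortest run giving a compact, separate analog standard. Evidence for this order is narrow, so verify it for the adaptor.
4. Blot the whole resolving gel to retain the high band. Score it only if it matches the standard and requires analog. Wild-type adaptor from the same cells reveals native phosphorylation bands.
5. Check that the bands merge on ordinary SDS-PAGE, and confirm the residue by tandem mass spectrometry, because mobility cannot prove identity.
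6. Calculate modified bait as total bait × upper / (upper + lower), and divide background-corrected binding by that amount.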